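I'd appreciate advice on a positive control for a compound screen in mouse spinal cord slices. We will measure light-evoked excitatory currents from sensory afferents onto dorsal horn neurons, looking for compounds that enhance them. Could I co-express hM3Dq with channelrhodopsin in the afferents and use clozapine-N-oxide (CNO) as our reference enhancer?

Qualify that reference first, because it could point the wrong way. In rat basolateral amygdala slices, the same treatment can reduce ventromedial prefrontal input by approximately a third. Results aren't uniform across labs, so test your afferents directly.

Measure five stable baseline minutes, introduce 10 μM CNO, and compare the final five minutes with baseline. Interleave slices lacking hM3Dq under the same timing, adding vehicle runs if they also change. Adopt CNO as your positive control only if it enlarges currents exclusively in tissue carrying the receptor.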